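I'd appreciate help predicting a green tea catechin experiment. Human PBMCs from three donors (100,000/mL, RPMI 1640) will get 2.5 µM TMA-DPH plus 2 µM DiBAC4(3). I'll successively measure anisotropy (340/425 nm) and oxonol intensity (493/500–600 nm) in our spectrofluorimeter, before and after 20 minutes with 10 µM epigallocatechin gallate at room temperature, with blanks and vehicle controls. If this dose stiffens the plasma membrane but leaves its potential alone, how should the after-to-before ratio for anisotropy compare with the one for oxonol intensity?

I'll follow each dye to its signal. TMA-DPH enters the outer membrane leaflet, while any left in water is nearly dark. Oxonol distributes according to voltage and brightens on binding inside cells.

Could TMA-DPH's excitation energy end up in oxonol? Its emission tail overlaps oxonol absorption, so some transfer could shorten its lifetime and raise baseline anisotropy. But with voltage unchanged, oxonol loading should stay similar, leaving nearly the same offset in both readings. Direct bleed-through should be small, since 493 nm doesn't excite TMA-DPH and oxonol barely emits at 425 nm.

The dyes could also drift, with TMA-DPH moving inward and oxonol sticking to the cuvette. After equilibration, twenty minutes at room temperature should produce little change, and the vehicle controls track it.

Finally, the catechin can oxidise in RPMI, but at 10 µM neither it nor its products should absorb enough at these wavelengths to matter.

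I therefore expect the anisotropy ratio to be the larger one. It should be modestly above 1, because stiffening restricts probe motion, while the oxonol ratio stays near 1, matching its vehicle control.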